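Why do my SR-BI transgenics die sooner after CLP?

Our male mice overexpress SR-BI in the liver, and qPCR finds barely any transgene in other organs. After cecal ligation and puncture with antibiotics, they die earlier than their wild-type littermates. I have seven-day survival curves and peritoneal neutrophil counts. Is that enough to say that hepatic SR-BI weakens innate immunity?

Best answer: Not yet. Mouse adrenals get their stored cholesterol from HDL. Excess liver SR-BI can nearly empty those stores at rest and blunt corticosterone output during sepsis, even with almost no adrenal transgene expression. That can raise mortality and resemble an immune defect.

Check adrenal Oil Red O staining and septic corticosterone against wild-type. Then repeat the survival experiment with glucocorticoid-plus-mineralocorticoid and vehicle arms in both genotypes. Judge rescue against each genotype's own vehicle arm, because steroids can also close the gap by harming controls. Rescue alongside low lipid and corticosterone suggests an adrenal contribution.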